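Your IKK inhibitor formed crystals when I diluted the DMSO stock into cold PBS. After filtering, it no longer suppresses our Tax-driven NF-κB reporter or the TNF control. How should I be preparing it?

Dilute the DMSO stock directly into complete medium at 37°C, and skip both the PBS and the filter. The inhibitor almost certainly precipitated in the cold buffer and was filtered out, which explains why the TNF control failed too. Discard that solution, since its concentration is unknown.

Bring the stock to room temperature before opening and check that it is clear. If needed, warm it briefly to 37°C and vortex or bath sonicate. A 10 mM stock in anhydrous DMSO suits most IKK inhibitors, but check your compound's datasheet. Store single-use aliquots at −20°C or −80°C, because DMSO absorbs water with repeated opening. Cleanly handled stock doesn't need sterilizing.

Make any serial dilutions in DMSO, then add each at 1:1,000 to warm, serum-containing medium while mixing. For example, 10 µL of 10 mM stock in 10 mL gives 10 µM and 0.1% DMSO. Prepare it fresh, match the DMSO in your controls, and look for crystals under the microscope immediately and again after an hour.

Before repeating the Tax experiment, test your intended concentration and threefold either side. Pretreat for 30 to 60 minutes, add 10 ng/mL TNF, and read the reporter 5 to 6 hours later. If crystals return, lower the dose. If the medium stays clear but there is no inhibition, make new stock from powder.

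For Tax, add the inhibitor within a few hours of transfection, since luciferase that has already accumulated can mask good inhibition.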